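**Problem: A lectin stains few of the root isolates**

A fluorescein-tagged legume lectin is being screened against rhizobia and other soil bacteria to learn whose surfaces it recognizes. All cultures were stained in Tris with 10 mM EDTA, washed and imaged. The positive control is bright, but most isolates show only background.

**Remedy:** Divide every culture, including expected negatives, and stain one half without EDTA at any step. Image both halves with identical settings, scoring intact cells only.

EDTA does more than improve access. It releases lipopolysaccharide and can disrupt S-layers, so it may remove the very sugars being sought. It also takes up metal ions that many lectins need. A bright control cannot rule out ligand loss from other species.

Let the untreated halves define surface recognition, and count isolates that stain only there as binders. Until then, record each dark isolate as unresolved.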